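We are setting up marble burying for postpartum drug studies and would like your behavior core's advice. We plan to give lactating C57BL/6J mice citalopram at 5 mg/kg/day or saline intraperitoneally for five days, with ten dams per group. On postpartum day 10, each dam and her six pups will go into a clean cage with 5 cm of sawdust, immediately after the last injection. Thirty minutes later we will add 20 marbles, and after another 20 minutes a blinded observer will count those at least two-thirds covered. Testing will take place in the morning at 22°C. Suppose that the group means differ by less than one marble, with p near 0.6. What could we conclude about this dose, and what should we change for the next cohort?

The tempting reading is that 5 mg/kg does not affect burying, so it is worth asking what else could produce matching means.

Timing is an unlikely explanation, since citalopram should be in the brain 30 to 50 minutes after injection. SSRIs can reduce burying acutely, so five days is not inherently too short, although this dose is modest. Saline injections match the handling, blinding protects the count, and the bedding depth and temperature are reasonable.

Precision matters more. With ten dams per group, p near 0.6 corresponds to t of about 0.53. A difference of 0.8 marbles would imply a standard error of 0.8/0.53 = 1.5 and a 95% interval of about ±2.1 × 1.5 = ±3.2 marbles around it. A useful effect could fit inside that.

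The larger concern is that, unlike mice in the standard test, your dams have just been moved with their litters into a cage without a nest. They may spend the session gathering and nursing pups, leaving little burying for a drug to reduce. Alternatively, they may heap sawdust into a nest and cover marbles incidentally. The 30 minutes before the marbles arrive could also use up much of their exploratory digging. Having pups in both groups does not solve this, because both scores could be governed by maternal activity that responds differently to citalopram. These are risks, and low saline counts or marbles buried under one mound would support them.

You could therefore conclude only that no change in marble coverage was detected under these conditions, within the reported interval. You could not conclude that the dose is inactive or lacks anxiolytic or anticompulsive effects.

For the next cohort, keep the dose, return each dam to her home cage for the 30 minutes after injection, and then test her alone in a fresh cage with the marbles already laid out. Keep the pups warm in their nest during those 20 minutes. Because separation may itself alter behavior, include a positive control group given a nonsedating SSRI dose expected to suppress burying. I am fairly confident this will be more interpretable, but unsure whether 5 mg/kg will show an effect.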